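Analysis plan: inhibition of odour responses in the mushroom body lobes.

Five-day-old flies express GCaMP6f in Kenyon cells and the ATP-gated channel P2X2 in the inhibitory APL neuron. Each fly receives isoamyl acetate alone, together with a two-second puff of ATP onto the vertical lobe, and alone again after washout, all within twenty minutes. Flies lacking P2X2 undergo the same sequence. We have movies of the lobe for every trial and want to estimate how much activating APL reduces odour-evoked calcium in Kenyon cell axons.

The natural first choice is to compare axonal ΔF/F with and without ATP in each fly, and we will use it. Axonal signals can mislead when a channel has altered activity for days, because calcium influx may recover while spiking stays suppressed. Here the channel is opened for seconds, and each fly supplies its own baseline minutes earlier. That slow adjustment cannot develop between trials, so the question needs no additional electrical recordings.

We will correct motion, draw one vertical lobe region per fly, and subtract background. For each trial, ΔF/F will be (F − F0)/F0, where F0 is mean fluorescence before either stimulus. We will average over a fixed odour window, then across repeats.

The primary outcome will be the response with ATP minus the initial response to odour alone. We will compare that difference between genotypes, treating the fly as the replicate and reporting a 95% confidence interval. Washout trials will reveal any rundown. A reversible decrease specific to P2X2 flies will be read as inhibition of axonal calcium responses by APL.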